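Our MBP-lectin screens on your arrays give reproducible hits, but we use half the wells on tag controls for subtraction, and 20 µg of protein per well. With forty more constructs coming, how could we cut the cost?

Drop the per-construct tag controls and block MBP with 10 mM maltotriose in the sample and detection buffers and 1 mM in the washes. It binds MBP more tightly than maltose, which can leave false hits on maltotriose and longer chains even at 10 mM. Validate this on two lectins you have already screened, raising the wash concentration if tag signals persist, then keep one MBP-only well per batch. That nearly halves your slide use. Cleave the tag from any suspected glucose or alpha-glucan binders, since maltotriose could inhibit them too.

To save protein, titrate those two lectins at 20, 5 and 1 µg per well, precomplexed with anti-MBP and fluorescent secondary at roughly 4:2:1 by mass. The added avidity often preserves hits with much less protein, but check that maltotriose still silences the control.

Use the smallest volume that covers the well, sealed and gently rocked, and repeat only weak or blank constructs at the full dose.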